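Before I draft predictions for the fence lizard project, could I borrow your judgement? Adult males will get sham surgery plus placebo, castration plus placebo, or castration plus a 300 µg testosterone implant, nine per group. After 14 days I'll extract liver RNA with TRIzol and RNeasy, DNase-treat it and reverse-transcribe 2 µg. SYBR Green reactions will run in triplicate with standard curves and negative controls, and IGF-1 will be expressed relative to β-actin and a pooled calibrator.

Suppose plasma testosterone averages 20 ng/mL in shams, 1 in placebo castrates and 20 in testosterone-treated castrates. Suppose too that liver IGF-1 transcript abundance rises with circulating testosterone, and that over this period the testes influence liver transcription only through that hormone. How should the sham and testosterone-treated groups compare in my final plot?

The comparison turns on whether the implant replaces everything the liver loses through castration. Under the stated assumptions, the testes affect liver transcription only through testosterone, and the implant restores that hormone to the sham mean of 20 ng/mL. Both groups also undergo surgery and receive an implant, so their livers should experience much the same conditions.

One possible complication is that matching plasma means need not imply identical exposure. Intact males fluctuate with time of day and social encounters, whereas implants release hormone more steadily, sometimes after an early surge. To separate the groups, IGF-1 would have to respond strongly to the pattern of delivery or retain a lasting effect of that surge. Fourteen days is long relative to typical transcript turnover, and nothing given suggests such sensitivity. Any effect is likely to be small beside that of the twentyfold hormone difference from placebo castrates.

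Another consideration is that β-actin might itself respond to testosterone. A substantial response could distort the apparent size of the castration effect, and would show in the β-actin quantities obtained from equal RNA inputs. It would not separate shams from testosterone-treated castrates, however, because their matched hormone levels would shift the reference equally. The pooled calibrator simply rescales every sample by the same factor.

The sham and testosterone-treated groups should therefore have approximately equal relative IGF-1 expression, with both above the placebo castrates. The implant should restore expression to the sham level, with no expected overshoot or shortfall beyond sampling variation. Neither group need sit at 1, since that depends on the composition of the calibrator, and their advantage over placebo castrates need not be twentyfold, since expression may not rise in proportion to testosterone.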